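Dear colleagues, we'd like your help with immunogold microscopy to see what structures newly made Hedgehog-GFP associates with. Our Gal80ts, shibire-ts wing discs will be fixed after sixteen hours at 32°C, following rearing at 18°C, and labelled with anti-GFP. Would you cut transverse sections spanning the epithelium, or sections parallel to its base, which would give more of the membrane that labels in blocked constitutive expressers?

The second option commits scarce sections to a site chosen under long-term production, although your sample will have only a recent supply. Where a substance ends up after prolonged loading can differ from where it appears at first, since older material may relocate and larger amounts may distribute differently.

One of those effects probably underlies the basal labelling in your constitutive discs. Your induced discs lack that earlier loading, so basal sections would discard much of the target. With so little gold, you might blame the antibody, or describe a minority of structures as typical.

We recommend transverse sections. After a Dynamin block, constitutive Hedgehog builds up basally, but Hedgehog induced at the same time as the block forms puncta that favour the apical side, without the basal buildup. First take confocal stacks of sibling discs, at about 0.5 µm spacing through their whole depth, and send us the XZ views. We'll then cut across the source boundary, retaining the lumen and both surfaces, and search the apical and subapical regions before working down the lateral membranes.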